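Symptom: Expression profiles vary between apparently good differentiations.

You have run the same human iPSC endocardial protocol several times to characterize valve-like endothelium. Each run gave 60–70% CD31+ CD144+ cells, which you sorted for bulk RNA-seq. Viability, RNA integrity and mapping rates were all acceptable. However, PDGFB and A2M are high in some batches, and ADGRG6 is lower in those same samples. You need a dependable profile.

**Likely cause:** Your gate admits a variable amount of vascular endothelium, which is also CD31+ CD144+. A sample with vascular fraction f reports approximately (1 − f) times the endocardial level plus f times the vascular level. Just over 10% vascular cells will double the reading for a gene they express tenfold more strongly.

**Remedy:** Re-sort fresh cultures for LEPR+ CLDN5− endothelium. LEPR is enriched throughout fetal endocardium, valves included, while CLDN5 is vascular. Avoid NPR3 selection, which recovers chamber endocardium at the cost of the valve cells.

1. Obtain antibodies that recognize extracellular regions, and test them without fixation. Include known vascular endothelial cells. If these appear CLDN5-negative, suspect an antibody directed at the cytoplasmic tail.
2. Label the harvest with a viability dye and antibodies to CD144, LEPR and CLDN5. Omit CD31 only after confirming that it is on all CD144+ cells.
3. Exclude dead cells and doublets, and select CD144+ events.
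4. Display LEPR versus CLDN5, and draw each cutoff from its fluorescence-minus-one control.
5. Sort LEPR+ CLDN5− cells for profiling and CLDN5+ cells as a matched vascular reference. Log the vascular percentage for every run.

**Confirmation:** Run qPCR ahead of sequencing. Expect CDH5 in both samples, with raised LEPR and sharply reduced CLDN5 in the endocardial one. Genes outside the staining panel give an independent check: ADGRG6, ART4 and TMEM108 should be enriched, and PDGFB, A2M and PREX2 depleted. Low NPR3 is compatible with valve identity.

**If trouble persists:** When LEPR staining is dim, sort CD144+ CLDN5− cells and check their LEPR enrichment later. When the fractions do not differ, seek replacement surface markers in human fetal single-cell datasets, examining valve, chamber and vascular clusters individually.

**Limits:** The markers recur across transcriptomic datasets, but the sort has been demonstrated in only a single line and protocol, with no transcriptome-wide purity check. Try it at small scale first. It yields fetal-like cells and leaves valve and chamber types together, so label them endocardial-enriched pending comparison with primary valve cells.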